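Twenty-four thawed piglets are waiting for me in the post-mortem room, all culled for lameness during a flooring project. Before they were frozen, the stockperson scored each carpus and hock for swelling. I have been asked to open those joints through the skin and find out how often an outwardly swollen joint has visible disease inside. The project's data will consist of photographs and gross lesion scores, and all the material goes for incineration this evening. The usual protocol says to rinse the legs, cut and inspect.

Thawed piglets with bad joints make me stop and think about skin preparation. When such joints are cultured, bacteria from hair and skin folds can travel in with the blade and later be mistaken for the cause of disease. For that job I would use 70% alcohol, let it dry, flame the site, and swab a normal-looking joint first.

Today, though, the only outputs are pictures and scores. Nothing will be cultured, and bacteria carried in on my knife cannot produce pus or a thickened joint lining in a dead animal. The ordinary protocol is right, and I'll follow it.

1. I'll check each ear tag and make sure the legs have thawed fully, keeping the stockperson's scores out of sight so that they don't sway me.
2. Wearing the usual protective clothing, I'll rinse off dirt and dry the legs so that debris doesn't obscure anything.
3. I'll photograph each carpus and hock with a label and scale, noting any abrasions.
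4. I'll cut through the skin and look for abscesses or bursae outside the capsule, since these can also make a joint look swollen.
5. I'll open the capsule widely without scraping the cartilage, and record pus, fibrin, synovial thickening and erosions on the project's scale.
6. I'll photograph the interior and rinse my knife before moving on. Red staining alone won't count as inflammation, because freezing and thawing can cause it.
7. Once everything is scored, I'll divide the number of outwardly swollen joints with internal lesions by the number of outwardly swollen joints opened, separately for carpi and hocks.

Then I'll bag the carcasses and disinfect the table as usual. My report will describe how well swelling predicted visible joint disease, which is the question I was given.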